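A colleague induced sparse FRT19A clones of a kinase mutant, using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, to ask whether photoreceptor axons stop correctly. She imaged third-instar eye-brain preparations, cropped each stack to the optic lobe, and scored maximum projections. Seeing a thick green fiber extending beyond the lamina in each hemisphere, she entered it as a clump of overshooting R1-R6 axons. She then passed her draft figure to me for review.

Such images arise even without clones, because Bolwig's nerve, the larval optic nerve, expresses GFP despite Tub-Gal80 and runs through the stalk past the lamina. She has probably scored it once per hemisphere. She should reopen the uncropped stacks, exclude the bundle that crosses the disc and ends in the larval optic neuropil, and count only axons traceable to green disc cell bodies. Evidence for this labeling is slim, so she should confirm that unshocked larvae of the same genotype show that single bundle.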